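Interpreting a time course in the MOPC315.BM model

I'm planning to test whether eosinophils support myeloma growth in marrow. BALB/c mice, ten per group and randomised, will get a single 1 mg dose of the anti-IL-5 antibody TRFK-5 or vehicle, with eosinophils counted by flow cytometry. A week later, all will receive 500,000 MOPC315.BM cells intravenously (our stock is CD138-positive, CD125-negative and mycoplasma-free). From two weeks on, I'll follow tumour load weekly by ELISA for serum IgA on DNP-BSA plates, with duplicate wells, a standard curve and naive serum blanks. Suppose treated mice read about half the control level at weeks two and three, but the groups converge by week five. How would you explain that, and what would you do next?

The natural explanation is that eosinophils help myeloma cells establish in marrow, so depleting them lowers early tumour load, provided your flow counts confirm that marrow eosinophils fell.

Serum IgA reflects both cell number and secretion per cell, and IL-5 can promote antibody secretion in mouse B cells. Could blocking it simply make the same number of tumour cells secrete half as much? That would require the cells to respond to IL-5, and yours lack CD125, the receptor chain that binds it. They would have to acquire the receptor in the mouse and then depend on it for half their output, which nothing here suggests. The DNP-specific IgA is therefore a reasonable measure of tumour load.

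Convergence has two likely explanations. By week five, the single dose is six weeks old, so eosinophils may have recovered. Alternatively, an established tumour may no longer need them. In either case, treated mice can catch up as growth in the controls slows at high burden. A twofold gap is only one doubling, so it takes little to close it.

Next, I would compare a single dose with repeated dosing throughout, alongside an isotype-matched control, and add a group whose treatment starts after engraftment. Count marrow eosinophils and tumour cells in subsets at weeks two and five. If sustained depletion keeps the curves apart, eosinophil recovery explains the catch-up. If they still converge while eosinophils remain low, and late treatment does nothing, the dependence is confined to early disease. Restoring early growth by transferring eosinophils would tie the effect more firmly to those cells.

I would read your result as a real but temporary reduction in tumour load, consistent with eosinophils supporting early myeloma growth.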